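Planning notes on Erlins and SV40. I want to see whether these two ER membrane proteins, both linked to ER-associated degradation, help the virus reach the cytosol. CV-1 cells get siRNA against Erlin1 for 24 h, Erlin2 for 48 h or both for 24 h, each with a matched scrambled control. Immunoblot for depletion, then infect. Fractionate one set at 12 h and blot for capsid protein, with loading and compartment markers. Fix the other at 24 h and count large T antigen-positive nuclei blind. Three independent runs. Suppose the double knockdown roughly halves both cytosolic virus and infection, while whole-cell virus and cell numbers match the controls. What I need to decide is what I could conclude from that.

I first wonder whether losing two quality-control proteins stresses the ER enough to hinder the virus indirectly. To halve infection, that would probably need a substantial disturbance. The double knockdown lasts only 24 h before infection, and cell numbers and whole-cell virus are normal. Translational slowing could reduce T antigen, but would less readily explain the loss of incoming capsid from the cytosol. General stress therefore seems the less likely explanation, though XBP1 splicing and BiP levels would test it cheaply.

Next I think about what the reagents do. Transfection lipid perturbs membranes, but the matched controls receive it too. If I fractionate with digitonin, extraction depends on cholesterol, which Erlins help regulate, so poorer permeabilization could mimic reduced escape. It would have to be roughly twofold poorer, which my cytosolic marker should reveal, and it couldn't explain the matching drop in separately fixed cells.

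The siRNA could also silence something unintended. Nothing here points to that, but an siRNA-resistant Erlin rescue would secure the attribution.

I would conclude that the Erlins support SV40 infection by helping the virus reach the cytosol, acting after cell association and at or before ER membrane penetration. Whole-cell virus doesn't show that it reached the ER, so I'd need an ER-arrival measurement to pinpoint penetration itself. I couldn't yet claim direct binding or a requirement for ER-associated degradation, and any claim of redundancy would depend on the single knockdowns, allowing for their different durations and depletion.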